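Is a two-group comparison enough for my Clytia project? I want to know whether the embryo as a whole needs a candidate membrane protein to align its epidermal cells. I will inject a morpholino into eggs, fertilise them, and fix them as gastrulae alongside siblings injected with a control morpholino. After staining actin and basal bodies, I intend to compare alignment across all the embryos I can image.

Yes, that comparison suits your question.

Polarity experiments in Clytia need extra screening when they involve transplanted cells. In Wnt3-depleted hosts with a local Wnt3 source, a badly integrated graft can bulge out and act as an aboral pole, redirecting host cells without any candidate knockdown. You are injecting eggs, so there is no graft to do that. You can proceed in the ordinary way.

First, divide each spawning between the two morpholinos, matching dose and injection volume. Raise the groups together, fix them at the same stage, and record survival.

Next, collect z-stacks from comparable regions of epidermis. Code the files so that you cannot tell the treatments apart while scoring, and apply the same image quality criteria to both.

For each cell, find the centroid of its apical outline and the position of its basal body. Subtract the basal body's coordinates from the centroid's to get Δx and Δy, then calculate θ = atan2(Δy, Δx). This direction is normally aboral. Count cells with offsets below 1 µm as unpolarised, and leave them out of the angle summaries.

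Within each embryo, average cos θ to get C and sin θ to get S. The mean direction is atan2(S, C), and the alignment is R = √(C² + S²). R approaches one when cells agree and is near zero when their directions are scattered. Sample similar numbers of cells per embryo.

Finally, compare R and the unpolarised fraction between groups, with one value of each per embryo, and repeat across spawnings. Poorer alignment in the knockdown supports a requirement for the gene, subject to the usual checks of morpholino specificity. Keep your design and use the control-injected siblings as your reference.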